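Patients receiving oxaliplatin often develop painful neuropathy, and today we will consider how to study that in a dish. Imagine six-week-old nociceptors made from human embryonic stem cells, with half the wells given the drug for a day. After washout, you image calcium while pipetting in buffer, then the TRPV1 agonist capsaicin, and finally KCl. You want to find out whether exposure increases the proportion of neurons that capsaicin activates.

Everything depends on what you call a response. Convention says to let the negative control decide. Yet oxaliplatin can leave these neurons so excitable that the arrival of buffer sets them off, even hours after washout. Feed those events into a noise estimate and your criterion soars. Roughly ten percent of neurons reacting is enough to make it as large as the events themselves. You could end up reporting that a sensitizing drug desensitizes.

The remedy begins at the microscope. Record about 10 seconds of baseline and 35 seconds after each addition, pipette identically, allow recovery, and leave the acquisition settings alone. Define ΔF as the smoothed maximum less that addition's own baseline.

Next, decide how large noise can credibly be. Gather the untreated wells' buffer values from all your experiments, and mark a boundary above their noise and beneath clear KCl or capsaicin signals. Call it C, and commit to it before any treatment comparison.

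Here is the line to write down, calculated for each well from all its neurons:

`criterion = min(buffer mean + 3 × buffer SD, C)`

A quiet well keeps its own low criterion. An excitable well is stopped at C. Any neuron with a capsaicin ΔF above its well's criterion counts as a responder.

Then return to the buffer data and report what percentage exceeded C. You have now measured mechanical sensitivity as well.

How do you know whether to believe it? Display buffer amplitudes and uncapped criteria for each group. Large events and repeated capping in drug wells point toward real responses, although technical noise can also trigger the cap and create false positives. Shift C through its plausible range, because experience is limited to one culture system. If noise and responses overlap heavily, the rule is unsuitable.

Finally, the cap cannot tell you why a neuron fired. Reanalyze the buffer-negative neurons, bearing in mind that you have selected them, and verify that a TRPV1 antagonist blocks the response. Parallel wells with carbamazepine may help by damping the mechanical component.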